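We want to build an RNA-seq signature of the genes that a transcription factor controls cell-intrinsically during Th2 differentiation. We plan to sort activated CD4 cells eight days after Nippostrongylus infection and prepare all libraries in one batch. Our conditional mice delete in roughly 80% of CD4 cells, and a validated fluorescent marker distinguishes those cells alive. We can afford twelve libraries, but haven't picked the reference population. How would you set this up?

Library batch effects usually dominate these discussions, but your single preparation takes care of them.

A subtraction reveals only what differs between samples, and yours will come from cells that switch on a programme collectively, through something they secrete. If most cannot contribute, the programme may stay off in their intact neighbours too, and so cancel out of the comparison.

The handiest reference, undeleted cells from the same mouse, carries that risk. They can fail to become Th2 alongside the deleted majority, probably through inadequate IL-4. I would therefore suspect that Gata3, Il4 and associated transcripts could drop off your list even if their induction needs the factor intrinsically. Using separate control mice has the opposite drawback, as it mixes environmental effects into the signature.

Equal expression in escapers and deleted cells would not show independence from the factor, so sort from mixed chimeras, where enough competent cells can sustain the response. Give irradiated CD45.1 recipients equal quantities of CD45.1/CD45.2 control and CD45.2 mutant marrow, and infect after eight weeks or longer. Before paying for sequencing, stain an aliquot for GATA3 and IL-4 to check that control donor cells respond comparably to those in control-only chimeras. If they fall short, repeat with a smaller mutant share. Otherwise, sort deleted mutant cells and control donor cells from each of six mice, excluding host cells, and analyse the twelve libraries as six pairs.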